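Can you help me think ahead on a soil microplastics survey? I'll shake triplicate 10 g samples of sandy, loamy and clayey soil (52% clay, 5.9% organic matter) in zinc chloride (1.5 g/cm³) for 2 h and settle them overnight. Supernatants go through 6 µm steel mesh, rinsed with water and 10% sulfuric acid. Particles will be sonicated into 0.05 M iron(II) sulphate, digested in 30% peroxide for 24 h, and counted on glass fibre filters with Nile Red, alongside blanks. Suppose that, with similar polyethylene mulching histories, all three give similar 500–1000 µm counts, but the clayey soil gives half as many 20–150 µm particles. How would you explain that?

I'm really counting particles that came free of the soil, floated, survived the transfers and showed up as fluorescent spots. Slower fragmentation in clay could give fewer small ones, but what would I see if all three soils held identical plastic?

At 52% clay and 5.9% organic matter, the soil will contain stable aggregates that can enclose 20–150 µm fragments. Shaking breaks the larger crumbs but leaves many microaggregates, and concentrated zinc chloride flocculates clay rather than dispersing it. Polyethylene at about 0.92 g/cm³ needs only roughly half its own volume of attached mineral to sink in this solution. For a 50 µm particle, that is a solid coat about 4 µm thick, whereas a large fragment is much less easily enclosed and more readily shaken clean. The sonication and peroxide come after separation, so they never reach plastic left in the sediment. Losing half the small particles while keeping the large ones is entirely plausible, and the blanks would look fine.

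I also wonder about clay and organic residue covering small particles on the final filter. That could add to the deficit, though the mesh rinse and digestion should make it secondary. Sticking to glassware should be similar across soils, so I doubt it explains a twofold difference.

My likeliest explanation is therefore poorer recovery of small particles from the clayey soil, and I wouldn't report that it contains fewer. I'd keep the sediments, wash out the zinc chloride, digest the organic binder, disperse them with hexametaphosphate and gentle sonication, and float them again. A disproportionate second yield of small particles from the clay would confirm trapping. I'd also measure recovery of both size classes in each soil, using spikes taken through wetting and drying, since fresh spikes escape enclosure. For the survey itself, I'd disperse before flotation and interpret only a deficit that survives recovery correction.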